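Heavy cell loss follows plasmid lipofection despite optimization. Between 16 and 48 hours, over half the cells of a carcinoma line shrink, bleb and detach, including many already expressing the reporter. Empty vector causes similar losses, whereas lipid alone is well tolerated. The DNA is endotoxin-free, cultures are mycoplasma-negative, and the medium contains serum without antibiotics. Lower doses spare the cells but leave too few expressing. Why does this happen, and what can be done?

The likeliest cause is apoptosis, probably set off by innate immune sensing of the plasmid DNA. Lipofection leaves much of the DNA in the cytosol, where sensors such as cGAS, acting through STING, trigger interferon and death responses. This fits the toxicity of empty vector, although lipid and DNA complexes can also be more damaging than lipid alone.

The following steps are worth trying, in order:

1. Block apoptosis while keeping the effective DNA dose, which can raise both survival and the fraction expressing. Add the pan-caspase inhibitor Q-VD-OPh at 100 µM, 20 minutes before the complexes. The best dose is uncertain, so also try 10 and 30 µM and keep the lowest that works fully. Maintain it, including after medium changes, until harvest or 48 hours, when you can wash twice and return to ordinary medium. Z-VAD-FMK at 20 to 100 µM is an alternative, but can promote necroptosis in some lines.
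2. Dampen the sensing. Try the STING inhibitor H-151 at about 1 µM, starting an hour beforehand, or ruxolitinib at 1 µM to block interferon signaling. Rescue is less predictable because these pathways vary among carcinoma lines.
3. Limit unproductive exposure. Remove complexes after 4 to 6 hours, omit carrier DNA, and harvest at 24 hours if expression allows.
4. Replace the plasmid with modified mRNA, starting at 100 to 250 ng per well of a 24-well plate. This avoids DNA sensing and usually gives expression for a few days.

One plate can separate the possibilities. Compare plasmid plus matched DMSO, Q-VD-OPh or H-151, alongside reporter mRNA and lipid alone. Count attached, viable reporter-positive cells at 24 and 48 hours, since percentages conceal losses. Rescue by Q-VD-OPh indicates caspase-dependent death, while rescue by H-151 implicates STING. If mRNA is equally toxic, suspect the complexes and change the delivery method.

Caspase inhibition leaves interferon signaling active and can enhance it, so treat all comparison groups alike. For studies of apoptosis or innate immunity, or for lasting expression, lentiviral transduction or an inducible stable line is the better choice.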